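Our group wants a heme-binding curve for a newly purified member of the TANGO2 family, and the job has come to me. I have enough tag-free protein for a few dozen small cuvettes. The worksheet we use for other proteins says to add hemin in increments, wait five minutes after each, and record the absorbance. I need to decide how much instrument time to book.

I had better book the whole day. Every point on that worksheet is an early reading with ferric heme, so the entire curve could look flat for the same reason. Four hours can pass before one of these proteins shows any Soret maximum, whereas including DTT can give a faster, bigger response.

My first cuvettes will therefore go toward finding the conditions. I will combine protein and hemin, both at 10 µM, in buffer containing either no reductant or 5 mM fresh DTT. Single-component controls in both buffers will share the same dark box at 20 °C. I will read everything straight away, after half an hour, and hourly out to six hours, removing the buffer and control contributions to follow the feature near 412 nm.

Only then will I build the curve, using individual tubes spanning 0–30 µM hemin, each left until the plateau time in whichever buffer worked better. Few homologs have been examined, and mine may prove quick. If DTT helps, I cannot claim a preference for ferrous heme, since it might also be reducing cysteines.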